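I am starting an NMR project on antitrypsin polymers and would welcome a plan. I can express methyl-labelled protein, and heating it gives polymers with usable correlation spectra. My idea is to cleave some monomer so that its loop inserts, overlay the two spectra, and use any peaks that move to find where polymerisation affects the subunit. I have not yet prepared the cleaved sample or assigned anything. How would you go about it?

Your result will depend mainly on which bond you cleave. Make the comparison sample with chymotrypsin, which cuts P1–P1′ and lets a complete strand enter sheet A. Glu-C looks more economical because antitrypsin does not trap it, but it cuts four residues earlier, at P5–P4. The missing residues displace methyl peaks around the foot of the sheet by as much as about 0.3 ppm, and your overlay would wrongly credit those changes to polymerisation.

First, express more protein than one spectrum would normally need, because a large share will end up covalently bound to chymotrypsin. Try the reaction on a small scale, as enzyme batches differ.

Next, add bovine chymotrypsin to excess antitrypsin at a molar ratio near 1:1.5. Hold it at 37 °C overnight and quench with a cocktail that inhibits serine proteases. Load an anion exchange column in 20 mM Tris, pH 8.0, and elute with a 0–1 M NaCl gradient. Keep only fractions in which SDS-PAGE shows cleaved protein without complex or uncut monomer. You can confirm the site by mass spectrometry.

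Then measure reference and polymer in one buffer at one temperature. I suggest 328 K, which both withstand and which narrows the polymer's lines.

For assignment, do make a large Glu-C batch, which you can assign near 321 K without deuterating it. Carry the labels over to the other spectra, beginning with peaks that agree within 0.05 ppm in ¹H. Accept more distant matches only if the structure explains them.

Finally, evaluate Δδ = √[ΔδH² + (ΔδC/4)²] against both cleaved forms and display the values on the structure. Valines 145, 173, 311 and 321 are good indicators. Discount any difference that disappears with the chymotrypsin reference.

Near-complete agreement is likely for small, heat-induced, mostly circular polymers, whereas those made with denaturant may behave differently. Agreement tells you the subunit's fold, but gives only indirect information about the connections.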